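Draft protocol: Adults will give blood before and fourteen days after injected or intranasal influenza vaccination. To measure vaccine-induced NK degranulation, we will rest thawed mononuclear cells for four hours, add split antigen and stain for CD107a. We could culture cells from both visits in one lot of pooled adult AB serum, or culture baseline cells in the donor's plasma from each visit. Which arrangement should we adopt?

Comments: Each option fixes one part of the blood and lets another vary. An experiment loses sight of any effect carried by the part it fixes, and if that part already produces a signal, the assay still looks healthy.

Degranulation here is largely antibody-driven. Pooled adult serum has enough anti-influenza IgG to support CD107a and CD25 at baseline, so the first option could make both vaccines look inert. The second lets vaccine-induced antibody register. Laboratories disagree about the outcome, including its direction, so take the second option and verify it locally.

1. Test paired plasmas on the same baseline cells for six hours, subtracting no-antigen controls.
2. Analyze the vaccines separately. CD107a can rise after intramuscular vaccination, but don't expect that after intranasal dosing.
3. Check that the direction holds with whole inactivated virus or 18-hour cultures.
4. For cellular changes, culture both visits for 18 hours in intact and protein G-depleted portions of one serum lot. Read IFN-γ, stratified by cytomegalovirus status, since CD25 reports IL-2 help poorly.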